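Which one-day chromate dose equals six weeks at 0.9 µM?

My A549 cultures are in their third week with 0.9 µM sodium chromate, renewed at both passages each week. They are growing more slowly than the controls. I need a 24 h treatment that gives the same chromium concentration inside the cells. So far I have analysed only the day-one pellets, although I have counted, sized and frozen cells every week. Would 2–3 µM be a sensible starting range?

Analyse those weekly pellets first, because you may need only about 0.3 µM. Although chromium is trapped inside cells, its concentration in passaged A549 cultures can settle around a third of the day-one value. Neither fresh dosing nor slow growth guarantees a buildup. The evidence is narrow and the cause unknown, so let your pellets decide. Once they show a plateau, subtract untreated background and calculate 0.9 µM × plateau burden / day-one burden. Try 24 h doses on either side, at the chronic cultures' density, and interpolate the match.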